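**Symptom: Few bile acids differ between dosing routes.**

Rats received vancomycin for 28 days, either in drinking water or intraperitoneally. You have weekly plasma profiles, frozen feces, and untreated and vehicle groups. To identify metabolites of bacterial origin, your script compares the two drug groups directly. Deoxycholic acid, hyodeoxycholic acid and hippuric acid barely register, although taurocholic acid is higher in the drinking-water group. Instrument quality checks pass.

**Fix:** Stop using the injected rats as the baseline, and compare each route with its own vehicle. Repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid despite mainly renal clearance. When both groups fall, a direct comparison cancels the shared change.

1. Compute log10(value / same-day untreated median). Obtain the vehicle contrasts from a model with fixed treatment and day effects and a random animal effect.
2. Apply Ward clustering to the t-values of responsive metabolites. If the routes group together and several secondary bile acids stay down across weeks, abandon the subtraction.
3. Test the frozen feces from both routes for drug and bacterial composition. Entry through bile is plausible but unproven, and the supporting evidence is sparse.
4. Review kidney injury markers. Hippuric acid depends on renal handling and host glycine conjugation as well as bacteria.

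**Caution:** A taurocholic acid rise points more selectively to gut exposure. However, neither its absence nor a nearly unchanged community shows that injection spared bacterial metabolism.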